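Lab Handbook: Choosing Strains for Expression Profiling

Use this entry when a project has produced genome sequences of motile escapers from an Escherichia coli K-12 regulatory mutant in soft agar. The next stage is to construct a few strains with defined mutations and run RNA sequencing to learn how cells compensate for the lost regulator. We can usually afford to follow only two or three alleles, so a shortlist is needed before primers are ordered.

1. Obtain wild-type edge isolates before choosing anything. Run independent colonies beside the mutant, with identical conditions, timing and purification. The commonest escaper mutation may simply improve spreading in any strain, and profiling it would spend the budget on adaptation to agar.

2. Sequence at least two of those isolates and both unselected parents. Subtract parental variants, checking large deletions and insertions too, so that only new changes remain.

3. Label genes hit in both backgrounds as probable assay adaptations. Compare whole genes, because different alleles can have the same effect.

4. Draw the shortlist from mutant-specific changes that converge on a pathway able to offset the defect. Suppressors can be scattered across genes and rank poorly in a count.

5. Sequence doubtful recurrent genes in more wild-type edges, because two controls can easily miss an adaptation.

6. Build the candidate and the adaptation singly and together in the unselected mutant, and the adaptation in wild type. Evidence for this sorting is limited, and both changes may matter.

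7. Score spreading early, before fresh suppressors appear, and confirm that the underlying defect is reversed before submitting RNA.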